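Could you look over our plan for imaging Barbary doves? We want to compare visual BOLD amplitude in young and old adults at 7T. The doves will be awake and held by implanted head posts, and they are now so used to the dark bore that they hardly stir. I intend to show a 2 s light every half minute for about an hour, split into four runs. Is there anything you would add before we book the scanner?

I would add a reason to stay awake. Doves that hardly stir may be asleep, and if one age group sleeps more, you could mistake that for visual aging. Excluding those trials could cost much of your data.

For pigeons, the recipe is no water overnight, then about 0.2 ml offered for 1 s during every light, with free access after scanning. Doves are smaller, so agree on a suitable restriction and sip with your veterinarian and ethics committee. The approach rests on practical experience in pigeons, so pilot it with an eye camera.

Clamp the post, leave the lower beak free, and fill and drain a cup at its tip by pump. Demand no response. Drinking should barely move the skull, which your realignment estimates can confirm.

Put a piezoelectric sensor under the jaw, subtract a neighboring reference, and check that both groups keep drinking. Find the entopallium with your first run and compare its percent signal change in the other three. This limits the reward contribution, but attributing an age difference to vision alone requires light-only and water-only probes.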